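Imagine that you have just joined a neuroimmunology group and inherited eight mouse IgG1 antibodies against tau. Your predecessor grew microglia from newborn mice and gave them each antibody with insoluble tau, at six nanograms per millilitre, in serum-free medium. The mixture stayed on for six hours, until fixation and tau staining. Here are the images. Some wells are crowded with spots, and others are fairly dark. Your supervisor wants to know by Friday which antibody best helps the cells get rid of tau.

A specialist would notice those six unbroken hours with very little tau. The cells were eating and digesting throughout, so you are looking at leftovers. When IgG1 engages Fcγ receptors, lysosomal clearance improves, and you might see half the control staining. Prevent that engagement and you might see double, apparently because complexes still get in and then sit there. Pick the brightest well and you could hand over your worst clearer.

So how should you run it? Premix tau with antibody at 0.01 to 10 micrograms per millilitre for 30 to 45 minutes at 37°C. Set up matched isotype, tau-only and untreated wells. Use a time course to find when control tau stands well clear of background, and don't assume that stopping early gives pure uptake. Stain with a non-mouse antibody that binds far from your candidate's site.

Now comes the step that matters most. Take above-background spot area per viable cell, divide by the isotype value from the same preparation, and subtract that ratio from one. Rank on that lowering, across doses and three preparations.

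Could a dark well mean that tau was hidden, or never entered? Yes, so challenge your winners. Use an effectorless version, or start anti-CD16/CD32 ninety minutes ahead, titrating up to about three micrograms per millilitre. If tau returns with the same variable domains, masking is unlikely. Next, titrate bafilomycin A1 from an hour ahead, with and without antibody. Rescue points to lysosomes, but tau-only cells brighten too, so you haven't isolated antibody-driven degradation or uptake. Then follow pHrodo-labelled antibody into acidic compartments, with a no-tau control because free antibody also enters. For uptake itself, measure what leaves the medium.

Finally, the evidence here is slim, and IgG2 in BV2 cells can go the other way. Repeat these controls if you change cells, isotype, tau dose or detection. A vanished epitope doesn't prove complete destruction, or benefit to an animal.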